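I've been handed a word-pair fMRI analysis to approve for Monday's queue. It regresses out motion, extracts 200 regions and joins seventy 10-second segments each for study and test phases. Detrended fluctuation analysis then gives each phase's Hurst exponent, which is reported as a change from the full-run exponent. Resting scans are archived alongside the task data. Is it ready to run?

The subtraction bothers me, because only one side of it has been cut and rejoined. Rearranging a record can alter its apparent correlations, and a baseline left whole can't cancel that.

With short task BOLD segments, the exponent generally goes up, ending near that of segmented rest. A disrupted trial rhythm may be why. Both phases would probably show positive changes, and we'd announce that studying and remembering each increase persistence, when splicing could account for both.

It isn't ready until the baseline has had similar processing. I'll cut the archived rest into 10-second pieces, shuffle them and match the task series' total length, trimming all conditions if rest runs short. Then I'll fit one small-scale range that is straight for all three. The output will be study versus test, and each versus segmented rest, separately for all 200 regions.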